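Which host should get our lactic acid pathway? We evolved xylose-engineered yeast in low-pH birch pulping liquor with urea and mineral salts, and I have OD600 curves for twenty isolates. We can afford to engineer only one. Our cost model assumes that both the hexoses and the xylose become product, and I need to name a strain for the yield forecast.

Most people would take the shortest lag, but mineral-only evolution can yield tolerant hosts that halt before xylose, which would wreck your forecast. Measure xylose consumption in the liquor itself. If none finishes it, repeat the evolution, feeding most lines 10 g/L yeast extract and resetting OD600 to 0.1 or under. Growing to high density takes cells through the xylose phase, and some retain that performance on urea and salts. Choose your host by residual xylose and biomass in concentrated production medium. This approach has little testing behind it, so forecast from your engineered strain's measured yield.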